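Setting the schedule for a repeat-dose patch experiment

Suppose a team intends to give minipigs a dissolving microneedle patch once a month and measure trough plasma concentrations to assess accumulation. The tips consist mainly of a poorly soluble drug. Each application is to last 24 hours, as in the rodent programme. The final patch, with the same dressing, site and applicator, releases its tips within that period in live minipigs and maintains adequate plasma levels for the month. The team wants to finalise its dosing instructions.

A wear time needs questioning when its only support comes from rodents or excised skin. Large, dense, high-load islatravir patches illustrate the risk. Their formulation delivers within a day in both models, yet on living minipigs the tips can take two days or longer to dissolve, and removal after one day yields almost no exposure. For such patches, 48 hours is the starting point when direct evidence is lacking.

Here the evidence comes from the finished product on the live target species, and it covers both things that matter. Tip release shows that the dose is not being lifted away with the backing. Adequate, sustained plasma levels show that the deposited drug is absorbed over the intended interval. Nothing is preventing a depot from forming, and the rodent origin of the schedule is irrelevant. Doubling the wear would add handling and alter a procedure that already meets its purpose.

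The instructions should therefore retain the same patch, dressing, site and applicator, specify removal at 24 hours, and call for a trough sample immediately before each new dose.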